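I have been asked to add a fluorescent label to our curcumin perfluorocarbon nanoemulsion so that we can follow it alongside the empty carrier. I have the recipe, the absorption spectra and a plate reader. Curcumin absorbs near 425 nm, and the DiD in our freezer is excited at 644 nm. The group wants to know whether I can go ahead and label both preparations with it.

My signal will come from dye packed beside the drug in each droplet's thin oil layer. Distant spectra exclude only direct absorption and energy transfer, so those neighbours can still interact. I should expect curcumin to dim DiD, while DiR, its close homologue, should stay essentially unchanged. I'll try DiR first. The evidence is limited, so for each dye I'll make emulsions differing only in curcumin and divide the blank-subtracted loaded signal by the blank-subtracted drug-free signal. I'll accept a dye if that ratio equals 1 within batch variation.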